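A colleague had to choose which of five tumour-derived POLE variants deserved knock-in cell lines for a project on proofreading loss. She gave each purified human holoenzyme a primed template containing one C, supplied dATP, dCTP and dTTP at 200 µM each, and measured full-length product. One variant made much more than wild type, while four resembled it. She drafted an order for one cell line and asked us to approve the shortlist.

Hold the order, because the four rejected variants could lack proofreading entirely. Under these conditions, wild-type human Pol ε passes C about as readily as exonuclease-dead enzyme, mostly by inserting A. Resembling wild type there says little.

Retest on templates with a single A, G or T, withholding dTTP, dCTP or dATP respectively. Keep the other nucleotides at 200 µM each. Include wild-type and exonuclease-dead controls, match polymerase activities using all four dNTPs, and supply a several-hundredfold excess of DNA. Sample every minute for four minutes at 37 °C and calculate 100 × full-length / (full-length + stalled), ignoring unextended primer. Average the values if products accumulate, ample primer remains and the percentage holds steady.

Findings differ between laboratories, so confirm that the controls separate on your templates before ranking anything. Then rebuild the shortlist. The variant that stood out on C remains a candidate strong mutator, but bypass cannot predict mutation rates in the cell lines. Even the hypermutator V411L bypasses no more than exonuclease-dead enzyme.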